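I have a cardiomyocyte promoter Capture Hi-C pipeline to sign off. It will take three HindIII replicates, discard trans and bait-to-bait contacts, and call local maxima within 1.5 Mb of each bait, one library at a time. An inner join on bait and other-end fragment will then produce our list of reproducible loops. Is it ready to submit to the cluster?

The join demands that three independent, noisy estimates of a location coincide. With only a few observations at each position, a couple of extra counts can move a maximum next door, although the underlying shape hasn't changed. Our libraries sample ligation products that thinly. A loop could be visible in all three and still vanish because one library peaks two fragments along. I'd deliver a badly shortened list and imply that everything else was unreliable.

So the last step needs rewriting. Exact agreement between sound replicates can be under 10% for a local-maximum caller such as ChiCMaxima, and callers that agree more don't necessarily find better loops. Since labs don't all see the same behaviour, I'll measure ours by plotting how far each call lies from the closest call for its bait in each other replicate. That plot will set the tolerance, with 20 kb as my first try. I'll keep calls supported within it in all three, print exact and tolerant agreement with denominators, and note in the output that these matches are too coarse to single out an enhancer.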